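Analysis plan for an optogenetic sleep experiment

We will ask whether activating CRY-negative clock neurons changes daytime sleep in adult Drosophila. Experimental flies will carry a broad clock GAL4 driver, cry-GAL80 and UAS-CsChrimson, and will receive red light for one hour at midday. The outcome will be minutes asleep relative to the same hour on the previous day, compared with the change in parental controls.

Attribution will depend on anatomy, because cry-GAL80 does not clear all CRY-positive groups from every clock driver, and light could activate any that remain. Each parent-driver group will count as a possible cause until shown to be unlabeled. We will count cell bodies by group in roughly ten PER- and PDF-stained brains with GAL80 and ten without, using identical settings and one bright, non-stochastic reporter. If only the targets remain, we will proceed. If others show even faint signal, we will credit CRY-negative neurons only with sleep changes reproduced by an independent, narrower driver.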